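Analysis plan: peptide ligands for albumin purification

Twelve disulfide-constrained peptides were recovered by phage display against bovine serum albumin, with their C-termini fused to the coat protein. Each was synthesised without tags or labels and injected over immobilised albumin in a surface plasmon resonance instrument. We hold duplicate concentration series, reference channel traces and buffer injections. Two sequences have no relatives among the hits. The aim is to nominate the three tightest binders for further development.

Candidates will be ranked directly from the existing measurements. Extra constructs would be needed if affinity had been measured only with a dye at one terminus, since a dye can greatly weaken binding even where a phage fusion was tolerated. These peptides were injected unlabelled, so no comparison of label positions is required.

We will subtract the reference channel and buffer responses from each trace. Where injections reach equilibrium, we will fit response = Rmax × C/(Kd + C), with C the peptide concentration and Rmax the saturating response. Where association and dissociation are resolved, we will fit a one-to-one kinetic model and calculate Kd = koff/kon. Residuals and agreement between duplicates will be inspected before a value is accepted. Peptides too weak to approach saturation will be reported with a lower bound on Kd.

The three lowest accepted values will determine the nominations. Weak binders will be dropped whether or not they have relatives, as multivalent display can retain them through avidity. Affinity will be measured again once a nominee receives a coupling linker or other cargo.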